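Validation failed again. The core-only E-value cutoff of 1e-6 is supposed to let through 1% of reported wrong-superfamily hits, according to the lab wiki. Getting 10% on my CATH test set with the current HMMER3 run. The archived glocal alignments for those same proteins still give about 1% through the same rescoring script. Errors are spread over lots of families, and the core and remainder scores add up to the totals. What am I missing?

Most likely the wiki's cutoff was calibrated on HMMER2 glocal alignments and doesn't transfer to HMMER3, which only aligns locally. Its reported wrong hits tend to have smaller core-only E-values, so try about 1e-9 for a 1% rate, and verify it as below. The exact cause is uncertain, since the score statistics differ too, but selection probably contributes. HMMER3 reports prefiltered, high-scoring stretches, while glocal searches also report many poor full-length alignments. The scores adding up only confirms the bookkeeping.

Check the denominator first, though, because it takes minutes. HMMER3's filters discard many weak hits, so the percentage of reported wrong hits passing can rise without any more errors. Compare absolute counts on the same protein and model pairs, counting unreported pairs as rejected. Similar or lower HMMER3 counts point to the denominator. If HMMER3 passes many more, plot core score against the fraction of the model's core positions aligned. I'd expect the extra errors to be fragments that score poorly in the archive.

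If they instead cover the whole core with similar bit scores, look at the E-value conversion. The script needs the same database size in both runs and must not apply HMMER2's statistical parameters to HMMER3 scores. Even with the right parameters, treat a core-only E-value as a ranking score, since those parameters were fitted to complete scores.

Whatever the cause, recalibrate on HMMER3 output with your production library, filter and reporting settings. Split CATH by superfamily, choose the cutoff giving 1% on one part, and verify it on the other, ideally with a few thousand wrong hits in each. Try a minimum core coverage too, starting around 70%, and check how many true domains you lose. Don't simply tighten the cutoff tenfold, as the error rate won't scale proportionally.

If that costs too much sensitivity, find candidates with HMMER3, realign them with HMMER2 in glocal mode, and validate that combination. Record the version, alignment mode and denominator beside each program's cutoff on the wiki.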